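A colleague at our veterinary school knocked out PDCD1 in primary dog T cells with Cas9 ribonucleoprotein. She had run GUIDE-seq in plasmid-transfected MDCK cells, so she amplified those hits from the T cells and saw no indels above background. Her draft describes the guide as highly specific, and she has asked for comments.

Rechecking cell-line hits is common practice, but they can all be negative while other sites are edited, since tagging misses rare breaks and susceptibility varies between systems. Her data support only a statement about the loci tested. She should add every dog genome site with up to three mismatches in the 19 PAM-proximal bases, then deep-sequence both sets in T cells edited by her final protocol, with matched controls and a stated detection limit. How often such misses occur is unknown, so the claim should wait for that check.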